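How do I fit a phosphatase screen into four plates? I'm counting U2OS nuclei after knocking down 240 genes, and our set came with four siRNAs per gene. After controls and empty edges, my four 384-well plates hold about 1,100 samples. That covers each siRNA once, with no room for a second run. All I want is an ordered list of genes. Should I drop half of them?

Keep them all and pool by gene. An even mixture of four siRNAs, at the total concentration you would use for one, typically scores a gene about as consistently as four separate wells averaged. Two independent runs then need just 480 wells. Rank their normalized means, and follow up the front-runners with different sequences, as duplicates can share an off-target effect.

Reports on this conflict, so also duplicate a few dozen genes as singles. See which format better matches averaged siRNAs from elsewhere, and abandon pools only if they plainly lose.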